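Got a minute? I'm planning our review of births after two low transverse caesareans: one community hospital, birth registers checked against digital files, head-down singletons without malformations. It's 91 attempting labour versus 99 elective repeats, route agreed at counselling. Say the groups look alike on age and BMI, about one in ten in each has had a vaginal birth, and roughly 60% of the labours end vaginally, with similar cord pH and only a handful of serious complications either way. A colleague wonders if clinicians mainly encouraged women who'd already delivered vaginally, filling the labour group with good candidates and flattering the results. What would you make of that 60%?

A previous vaginal birth is a strong predictor of success, so that sort of steering could matter. But it would leave the labour group rich in those women, and you have about one in ten in each group. There are also too few of them to carry the result. Sixty per cent of 91 is about 55 vaginal births, and only about nine of the 91 had delivered vaginally before. Even if all nine succeeded, removing them leaves 46 of 82, or 56%.

The sampling uncertainty is larger than that shift, with a 95% interval of roughly 50 to 70%. The similar cord pH is reassuring, though a handful of complications can't establish equal safety for rare events such as rupture.

I'd take the 60% at face value. At your hospital, about three in five women who agreed to attempt labour after two caesareans delivered vaginally, and selection for previous vaginal birth doesn't explain it.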